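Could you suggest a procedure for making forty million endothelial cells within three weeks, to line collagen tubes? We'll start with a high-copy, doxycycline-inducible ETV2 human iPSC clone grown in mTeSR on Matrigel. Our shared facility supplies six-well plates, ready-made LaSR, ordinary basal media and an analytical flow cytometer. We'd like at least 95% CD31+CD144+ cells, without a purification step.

You need both a change of identity and a large harvest, and it is natural to seek one medium for both. But a medium that keeps cells plentiful may leave many of them unconverted, even when a transcription factor is driving the change. With no purification, those cells go into the product.

The tempting choice here is LaSR, because it suits endothelial differentiation through mesoderm. With direct ETV2 induction it can yield around 30% purity, well below even mTeSR, and your tubes would get a largely non-endothelial lining. Unsupplemented DMEM/F12 can deliver above 90%. Added insulin lowers that, though the reason for the overall ranking remains unknown.

I would therefore convert first and multiply later. Reports from other groups are inconsistent, so begin with one plate comparing plain DMEM/F12 and LaSR at 100,000, 200,000 and 300,000 cells/cm², and measure purity and yield on day 3.

If that bears me out, seed about three million single cells at the best density, in mTeSR with ROCK inhibitor. They should be almost confluent the next morning. Change to insulin-free DMEM/F12 with 1 µg/mL doxycycline and nothing else for three days, accepting that the count will drop. Then replate at 30,000 cells/cm² on collagen IV, in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. By day 15, expect roughly twenty endothelial cells for each stem cell seeded.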